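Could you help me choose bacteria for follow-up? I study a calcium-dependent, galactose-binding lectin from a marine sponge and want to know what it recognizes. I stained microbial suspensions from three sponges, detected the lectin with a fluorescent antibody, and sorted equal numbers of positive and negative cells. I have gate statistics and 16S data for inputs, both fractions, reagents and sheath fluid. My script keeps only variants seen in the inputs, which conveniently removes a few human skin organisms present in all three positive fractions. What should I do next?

Your positive libraries combine DNA from common cells that stained, rare cells concentrated by the gate, any intact stray cells that were sorted, and reagents. Both the rare cells and the strays may bind specifically while leaving no input reads. Your script therefore risks deleting answers to your question, and the most valuable change is to recover those skin organisms for testing.

First, keep a strict filter for scoring. Take variants detected in every sponge's input and above 0.1% in at least two. Calculate f × p / u per sponge, with f the fraction of events gated positive, p the abundance in that gate, and u the input abundance. Rank the means and make sure they do not follow input abundance.

Second, list separately the variants with no input reads that recur in positive fractions, preferably all three. Give them no score, because any pseudocount would decide their rank.

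Third, look for those variants in your blanks and negative fractions. Similar levels there should lower their priority, and dirty blanks weaken this whole list. Being known from skin is not enough to disqualify one.

Fourth, obtain pure cultures from both lists. Match the exact variant, and try each species if several fit, since relatives may carry different glycans.

Fifth, run flow cytometry at your sorting concentration and through a titration, with unstained and antibody-only tubes. Require the signal to fall with competing galactose and, in another tube, with 10 mM EGTA. Count staining that cannot be blocked as nonspecific. Evidence on how often recovered candidates pass is thin, so track your results for each list.

Finally, report any that pass as binders detected only after sorting. Calling them sponge residents would require something independent, such as targeted qPCR on the original tissue. A culture that fails remains inconclusive, because another strain or growth medium could change its surface.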